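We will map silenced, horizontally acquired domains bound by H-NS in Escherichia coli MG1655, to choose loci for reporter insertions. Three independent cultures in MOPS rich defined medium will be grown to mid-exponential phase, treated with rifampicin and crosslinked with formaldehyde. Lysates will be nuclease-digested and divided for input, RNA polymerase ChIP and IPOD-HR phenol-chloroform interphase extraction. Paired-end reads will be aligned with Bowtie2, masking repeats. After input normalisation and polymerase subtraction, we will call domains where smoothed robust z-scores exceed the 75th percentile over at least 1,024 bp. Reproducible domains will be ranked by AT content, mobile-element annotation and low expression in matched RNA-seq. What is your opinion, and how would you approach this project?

I would start by comparing the calling thresholds with the expected target. H-NS covers roughly 10 to 20 percent of the 4.6 Mb chromosome, so a cutoff admitting the top quarter has room for most of it. Silenced islands commonly span several kilobases, comfortably above 1,024 bp. Short patches and masked repeats will be lost, but those would make poor insertion sites anyway.

Specificity is the next question, because interphase extraction recovers DNA crosslinked to any protein. Polymerase is the main competing source of long footprints, and you subtract it. Most transcription factors cover tens of bases, far below your length threshold. Extended, AT-rich, poorly expressed domains in exponential MG1655 are therefore likely to be bound by H-NS, often with StpA. The identity remains an inference, but I would not require H-NS ChIP or a deletion strain just to choose loci.

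Rifampicin blocks initiation while elongating polymerases run off. At roughly 40 nucleotides per second, a 10 kb operon clears in about four minutes, so a usual ten-minute treatment should suffice. Polymerase left at promoters is measured by ChIP from the same lysate. Some H-NS could spread onto newly vacated DNA, but the expression ranking should demote those normally active regions.

That safeguard depends on what matched RNA-seq means. Typical messenger half-lives are roughly two to eight minutes, so ten minutes of rifampicin could deplete an unstable transcript about thirtyfold and a stable one only twofold. RNA taken after treatment could make an active gene look silenced.

I would go ahead with one precaution: take the RNA aliquot from each culture before adding rifampicin, if that is not already intended. With that settled, I am fairly confident that the risk of choosing active or unrelated loci among your top-ranked domains is low.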